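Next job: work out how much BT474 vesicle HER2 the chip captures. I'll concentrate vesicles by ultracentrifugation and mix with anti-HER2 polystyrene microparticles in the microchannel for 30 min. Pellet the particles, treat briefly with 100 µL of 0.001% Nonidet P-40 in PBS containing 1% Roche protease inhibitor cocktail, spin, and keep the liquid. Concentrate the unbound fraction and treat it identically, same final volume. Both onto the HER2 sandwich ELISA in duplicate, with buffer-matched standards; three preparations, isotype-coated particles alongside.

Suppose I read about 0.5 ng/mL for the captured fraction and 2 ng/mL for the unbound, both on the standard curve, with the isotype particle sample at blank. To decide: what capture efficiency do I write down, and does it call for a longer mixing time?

The tempting sum is 0.5 divided by 2.5, or 20%, but that assumes HER2 reaches the ELISA equally well from both fractions. I'll follow a vesicle through to see whether it does.

A captured vesicle spends up to half an hour becoming tethered to a particle, probably through several antibodies. It then briefly meets 0.001% Nonidet P-40. That is about 16 µM, roughly ten times or more below the critical micelle concentration, so some detergent enters its membrane but there are no micelles to dissolve it. The vesicle stays largely intact and attached. At the spin it goes down with the particles, and I throw its HER2 away. Even proper lysis wouldn't fully solve this, because a mild detergent leaves antibody-bound HER2 on the particle.

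An unbound vesicle also survives the detergent, but it has no particle to drag it down. It stays in the liquid and reaches the well, where its exposed HER2 can be detected, assuming the kit recognises the extracellular domain. The identical treatment therefore discards most of one fraction while keeping the other. Losses while concentrating the unbound material push the other way, but I have no reason to expect them to cancel. If only a tenth of the captured HER2 were released, to take an illustrative figure, the same readings would mean about 70% capture. The blank isotype sample and buffer-matched standards can't reveal this, since neither tests release.

I wouldn't write down an efficiency yet, and I wouldn't lengthen the mixing. The apparent 20% is probably a substantial underestimate. I'd measure depletion instead, assaying input and unbound liquid without reconcentration if sensitivity allows, both lysed in about 0.5–1% Nonidet P-40 with matched standards, and using the isotype run to account for nonspecific losses. I'd confirm retained HER2 by heating the particles in SDS buffer and immunoblotting. Only if depletion proved low would I run a mixing time course.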